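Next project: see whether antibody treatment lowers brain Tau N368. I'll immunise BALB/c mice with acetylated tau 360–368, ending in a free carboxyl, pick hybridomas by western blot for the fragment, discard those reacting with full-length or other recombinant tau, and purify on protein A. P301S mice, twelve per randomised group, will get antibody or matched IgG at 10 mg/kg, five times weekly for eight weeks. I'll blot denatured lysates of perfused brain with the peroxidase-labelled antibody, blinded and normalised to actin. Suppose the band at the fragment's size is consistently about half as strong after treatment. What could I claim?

I could claim that antibody treatment lowers Tau N368 in P301S brain lysates to about half the level in IgG-treated controls, given exposures in the linear range.

Uncut tau also contains residues 360–368, so could I be measuring or targeting that instead? The antibody would have to recognise the sequence in the middle of a chain. My immunogen ends in a free carboxyl at N368, which exists only after cleavage, and in intact tau that group is part of a peptide bond. Immunisation could still yield some clones that bind the internal sequence, but those are the ones I discard by screening against full-length and other recombinant tau. That screen uses western blotting, the same format as the final measurement, and the gel further separates the fragment from the longer intact human protein. Cross-reactivity is therefore an unlikely explanation for either the band or its fall.

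The rest of the design supports a real decrease. Denaturation releases any injected antibody from the fragment, so the epitope is available on the blot. Direct peroxidase labelling avoids an anti-mouse secondary that would reveal IgG heavy and light chains. Matched IgG controls for the injections and antibody load, while randomisation, blinding and actin normalisation cover allocation, scoring and loading.

I'll report the treated-to-control ratio with its confidence interval, using each mouse as one replicate, as evidence that eight weeks of treatment reduces brain Tau N368.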